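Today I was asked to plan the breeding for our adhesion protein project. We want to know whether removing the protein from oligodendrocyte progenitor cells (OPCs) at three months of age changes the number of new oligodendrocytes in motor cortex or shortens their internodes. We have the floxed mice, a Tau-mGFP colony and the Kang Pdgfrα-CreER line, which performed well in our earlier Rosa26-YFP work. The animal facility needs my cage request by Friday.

Combining our three stocks is tempting, but the YFP work validates only that pairing. Kang with Tau-mGFP can blanket the cortex in GFP, early and late, even with just one tamoxifen dose. I could never assign internodes to a cell. I will therefore import Rivers Pdgfrα-CreERT2 and check its pedigree.

Since the warning rests on little evidence, I want to see my own pilot before ordering cohorts. It needs GFP and PDGFRα staining at days 7 and 30, vehicle and Cre-negative controls, and clearly separate cells.

I expect green OPCs as well as premyelinating and myelinating cells. Only about a fifth of labeled cortical cells may bear internodes by day 30, so I will cut plenty of sections. OPC labeling must match across genotypes before I compare anything.

Rivers leaves about half of OPCs unrecombined, so I will assay deletion directly. I also need cages for Kang mice without Tau-mGFP to confirm cell production. They will drink 0.2 mg/mL EdU from day 7 for about 24 days. After checking for near-complete OPC labeling, I will compare EdU-positive, CC1-positive cell densities.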